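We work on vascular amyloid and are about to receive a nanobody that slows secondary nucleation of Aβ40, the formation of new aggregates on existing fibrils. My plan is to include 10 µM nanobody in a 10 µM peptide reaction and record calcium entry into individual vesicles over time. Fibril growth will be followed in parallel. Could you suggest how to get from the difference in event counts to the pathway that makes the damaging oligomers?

A vesicle assay gives the same blank for an inactive oligomer as for one that never formed. With recombinant Aβ42, the secondary-nucleation inhibitor Bri2 BRICHOS R221E suppresses calcium influx from the strongest oligomers even after they form. Your nanobody need not do likewise, but if it does, subtraction would credit fibrils with oligomers that were merely silenced.

First, halve an untreated midpoint sample. Add nanobody to 10 µM in one portion and matching buffer to the other. Incubate briefly to limit further aggregation, then assay both beside nanobody alone, grouping events by influx size.

If activity holds, reduced formation is the likelier reading. Confirm the route by comparing unseeded reactions with ones given sonicated seeds at 1.5% of the monomer concentration, which favours secondary products.

If activity falls, the nanobody cannot identify the source. Do the seeding comparison, repeat the inhibition with an unrelated secondary-nucleation inhibitor, and jointly fit oligomer and fibril curves at several Aβ40 concentrations, allowing for formation without fibrils. Assign a pathway only when those three agree.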